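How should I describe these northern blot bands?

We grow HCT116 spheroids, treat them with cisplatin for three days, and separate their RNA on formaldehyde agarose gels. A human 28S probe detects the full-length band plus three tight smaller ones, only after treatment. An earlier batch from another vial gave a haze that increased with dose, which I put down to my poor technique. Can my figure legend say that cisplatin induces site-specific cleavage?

Best answer: Get a Mycoplasma PCR done on the cultures behind that blot before writing the legend. Include the earlier batch if you saved any material.

Your hazy blot may have been the representative one. Chemotherapy typically breaks rRNA into a broad spread of sizes in uninfected cells, whereas infected cells can show a few tidy products. If the earlier untreated lanes were intact and extracted in parallel, haze rising with dose argues against bad technique.

The human probe doesn't settle this. It supports a host origin for the fragments, but infection can alter how host RNA breaks down. Seeing bands only after treatment doesn't settle it either, since infected cultures can look normal until drugged.

If you get a positive result, make new spheroids from clean cells, or cure and retest yours, and repeat the dose series. A return to haze implicates infection. How widely this effect holds across lines and drugs is uncertain, so that comparison matters. Bands that remain in clean spheroids deserve mapping. Until then, write "discrete fragments, contamination not excluded."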